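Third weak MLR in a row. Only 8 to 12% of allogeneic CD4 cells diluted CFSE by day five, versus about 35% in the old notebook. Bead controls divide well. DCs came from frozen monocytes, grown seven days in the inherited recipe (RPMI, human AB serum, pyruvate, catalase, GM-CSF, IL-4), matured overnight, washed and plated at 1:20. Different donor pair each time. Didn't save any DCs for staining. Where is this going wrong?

The problem is most likely the DCs, and I'd suspect the catalase first. The beads show that your T cells can divide, and three different pairs make chance HLA matching unlikely. I'd consider these causes in order.

1. The medium is making them tolerogenic. A week in catalase can leave DCs low in CD80 and CD86 and poor at stimulating T cells, even after washing. It removes peroxide outside the cells, but they appear to respond by making more oxidants inside, which impairs maturation. Pyruvate also removes peroxide, and endotoxin in catalase can blunt later maturation. Neither additive is required. Check whether the 35% runs used them, and whether the catalase lot or dose has changed. If those match, the next two causes become likelier.

2. The DCs aren't differentiating or maturing fully. Weak IL-4, an old maturation stimulus or a new AB serum lot could each explain the drop. Use fresh GM-CSF (800 U/mL) and IL-4 (500 U/mL), replenish every two to three days, and mature for 24 hours with LPS (100 ng/mL) plus IFN-γ (20 ng/mL).

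3. You're plating too few live DCs. Frozen monocytes can recover poorly, and 1:20 leaves little margin. Aim for over 80% viability, count after the final wash, and move to 1:10 with 100,000 T cells per round-bottom well.

To separate these in one run, split one donor's monocytes into your current recipe, that recipe with fresh cytokines and stimulus, the fresh version without catalase, and the fresh version without catalase or pyruvate. Test each against the same responder at 1:5, 1:10 and 1:20, alongside T cells alone and beads. Read on days five and seven, since the response may simply be late.

Save some DCs before and after maturation for viability, CD14, CD209, HLA-DR, CD80, CD83 and CD86. High CD14 with low CD209 points to IL-4 or serum, while failure to raise CD83 and CD86 points to maturation. Catalase can also keep CD14 high and maturation markers low, so compare across arms. Rescue in the third arm but not the second implicates catalase, rescue only in the fourth implicates pyruvate, and normal markers with rescue at 1:5 suggest DC numbers. Don't worry about low CD1a, which is common in human serum.

If every arm stays weak, try fresh monocytes with another serum lot or a serum-free DC medium.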